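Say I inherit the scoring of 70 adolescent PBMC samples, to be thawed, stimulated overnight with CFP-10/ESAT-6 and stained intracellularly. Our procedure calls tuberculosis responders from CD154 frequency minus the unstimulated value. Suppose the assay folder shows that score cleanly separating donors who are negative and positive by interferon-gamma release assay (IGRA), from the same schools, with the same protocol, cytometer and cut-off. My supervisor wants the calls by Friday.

Is there any reason to change the scoring? I know when CD154 gives trouble. With thawed cells and an 18-hour intracellular assay, it shows above background in over half of South African adolescents before IGRA conversion and fails to rise significantly with it. That finding isn't uniform across labs, which is why each should check the marker in its own IGRA-negative and IGRA-positive donors. Without such a check, I would be calling on IFN-γ, TNF and IL-2.

But that comparison is exactly what the folder holds. It covers our population, our protocol and the very scoring method I'm to use, subtraction included. Whatever produces the signal elsewhere, CD154 tells the groups apart here, and nothing about this batch takes it outside those conditions.

So for each sample I'll take the percentage of CD4 cells that are CD154-positive with peptide, subtract the unstimulated percentage and apply our cut-off. I'll cite the validation record in the report and hand over the calls on Friday.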